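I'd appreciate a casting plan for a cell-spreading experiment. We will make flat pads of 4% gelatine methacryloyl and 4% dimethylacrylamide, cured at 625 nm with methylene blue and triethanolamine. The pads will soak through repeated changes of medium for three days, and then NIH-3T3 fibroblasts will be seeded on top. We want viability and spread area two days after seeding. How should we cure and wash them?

Most people would cure at room temperature and wash warm, and that is the right choice here.

Curing at 4 °C matters when these fibroblasts are mixed into the ink. They then sit in toxic dimethylacrylamide, most of which is still unreacted after a short cure, and cold reduces the harm. Your cells arrive after three days of washing, so there are none to protect during curing. Chilling would slow the reaction, and you have no cold-cured samples whose mechanics you need to match.

Cast the pads at an even thickness and give them all the same light exposure on the bench. Move them into a generous volume of sterile medium at 37 °C. Keep every planned medium change, because thorough washing is what deals with leftover monomer before the cells meet the gel.

After the last change, seed each pad at the same density, and take your viability and spreading images two days later as planned.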